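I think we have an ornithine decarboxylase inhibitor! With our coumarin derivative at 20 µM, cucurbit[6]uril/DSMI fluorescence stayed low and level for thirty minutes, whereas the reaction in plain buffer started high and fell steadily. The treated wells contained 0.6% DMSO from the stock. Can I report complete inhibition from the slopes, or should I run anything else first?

Reporting complete inhibition would mistake a disabled reporter for a stopped enzyme. Real inhibition stays bright. DMSO evicts DSMI from cucurbit[6]uril, and 0.6% leaves roughly a tenth of the fluorescence, which a matched control cannot restore.

Rerun the reactions without reporter, then dilute timed aliquots at least 120-fold into it and read promptly, reaching 0.005% DMSO. This target is approximate, so verify that enzyme-free vehicle and compound wells match solvent-free wells in brightness and putrescine response. Use matched standards to confirm that the diluted product remains measurable.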